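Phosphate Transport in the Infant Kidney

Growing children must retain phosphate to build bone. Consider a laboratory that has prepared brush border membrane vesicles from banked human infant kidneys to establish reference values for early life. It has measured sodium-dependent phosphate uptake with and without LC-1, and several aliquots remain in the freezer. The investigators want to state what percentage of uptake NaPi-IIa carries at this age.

Crediting NaPi-IIa with everything LC-1 removes would overstate its share by roughly 20–40 percentage points. Although published as a NaPi-IIa inhibitor, LC-1 also blocks NaPi-IIb and NaPi-IIc, so the existing data measure total SLC34 activity.

Assay the remaining aliquots in parallel with vehicle, the selective NaPi-IIa inhibitor BAY-767, and LC-1, titrating to check for full block. Call the respective sodium-dependent uptakes (NaCl minus KCl) V, S and P. The percentages are 100 × (V − S)/V for NaPi-IIa, 100 × (S − P)/V for NaPi-IIb/c, and 100 × P/V for non-SLC34 transport.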